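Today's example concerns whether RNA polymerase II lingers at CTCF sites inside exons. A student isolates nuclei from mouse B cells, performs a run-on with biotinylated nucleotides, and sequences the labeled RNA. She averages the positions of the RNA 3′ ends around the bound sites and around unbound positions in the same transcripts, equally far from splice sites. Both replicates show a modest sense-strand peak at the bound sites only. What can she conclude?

You may remember that a modest polymerase peak at CTCF sites can be deceptive in ChIP-seq. There, the library is made from fragmented chromatin, and accessible regions can contribute extra DNA before the antibody does anything. That is why such a profile has to be compared with input chromatin.

But look at what this student sequenced. Her reads come from RNA that engaged polymerases extended. She never sheared chromatin and collected the DNA, so uneven recovery of those fragments cannot have made her peak. A chromatin input would be the wrong denominator.

She should therefore carry on with the ordinary analysis. She keeps the strands separate, scales each window by its gene's overall signal, and compares bound sites with their paired positions. She bootstraps over genes for a confidence interval and checks that a few loci or internal transcription start sites are not driving the average. If the difference holds, she can report that engaged polymerase accumulates at these sites, consistent with pausing. Whether CTCF causes it is a question for a perturbation experiment.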